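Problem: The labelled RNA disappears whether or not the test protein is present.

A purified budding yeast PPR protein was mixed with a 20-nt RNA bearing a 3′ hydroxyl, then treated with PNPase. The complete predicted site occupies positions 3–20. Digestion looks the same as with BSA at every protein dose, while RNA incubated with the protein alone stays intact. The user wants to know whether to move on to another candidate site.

Read this as a lack of protection under these conditions, and do the ordinary binding check before moving on.

PNPase can give a false negative when a 3′ tail lets it engage and then run through a bound site. Here, the site ends at the last nucleotide. There is no tail to remove, so keep the substrate and proceed as follows.

1. Review the existing controls. Loss of RNA with BSA shows that PNPase can attack this short substrate. The intact protein-only lane argues against a contaminating nuclease.
2. Check the conditions. A reasonable start is trace RNA with about 1 µg protein in 15 µL, held on ice for 20 minutes. Follow with 0.2 µg PNPase at 25°C for 30 minutes, with magnesium and phosphate at 2 mM each. Repeat if your digest was much harsher.
3. Quantify the gel. Divide each full-length band by its protein-only counterpart and compare with the BSA result, since partial protection is easy to miss. No shorter product is expected.
4. Run a gel shift on the same RNA across the same protein doses. Include a known ligand, if one exists, to show that the preparation is active.
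5. If active protein fails to bind, set this candidate aside and test the next. If nothing binds, check the protein's quality before judging the site.
6. If the RNA does bind, report binding without detectable protection in this assay. That does not settle what the protein does in cells.
7. If a repeat reveals survival, confirm that it increases with dose and that a nonbinding RNA of similar length and composition is degraded.

The evidence that tails cause false negatives is narrow, and experience differs among laboratories. If a later candidate carries a tail, check by digesting it beside a version that ends at the site.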